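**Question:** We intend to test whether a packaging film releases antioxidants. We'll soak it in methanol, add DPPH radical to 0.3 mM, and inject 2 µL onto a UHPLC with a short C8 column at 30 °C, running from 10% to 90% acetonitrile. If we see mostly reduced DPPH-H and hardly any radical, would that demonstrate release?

**Best answer:** Your argument requires a highly reactive compound to cross the instrument unchanged. Yet handling can generate new forms, which are then mistaken for the sample's original contents. Membrane proteins warmed in detergent before blotting, for instance, can clump into a band that passes for a natural, sugar-modified version.

Here the suspect handling is the watery start of your run, and the misleading band would be DPPH-H. Even an inert film could appear active.

On conventional C18, water-rich gradients reduce DPPH and can eliminate its peak at 1 mM. With your column and smaller injection, that is a suspicion to test. Inject DPPH alone at 0.3 mM and then from 0.5 to 3 mM under your exact method, plotting the area ratio of radical (517 nm) to DPPH-H (330 nm). If the run consumes radical, the ratio should climb and then flatten. Work on the flat part, after excluding detector saturation. The C18 threshold of roughly 2 mM may not transfer, but 2.5 mM is a sensible first choice for comparing film extracts with film-free controls.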